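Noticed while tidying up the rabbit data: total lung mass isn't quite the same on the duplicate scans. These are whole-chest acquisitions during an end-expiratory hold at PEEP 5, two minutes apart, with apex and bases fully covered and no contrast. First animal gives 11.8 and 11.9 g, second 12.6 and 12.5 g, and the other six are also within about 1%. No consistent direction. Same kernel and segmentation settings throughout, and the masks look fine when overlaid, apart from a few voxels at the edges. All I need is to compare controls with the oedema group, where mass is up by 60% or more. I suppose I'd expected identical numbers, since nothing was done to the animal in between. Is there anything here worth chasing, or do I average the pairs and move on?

Average the pairs and move on. Agreement within about 1%, with no consistent direction, is good repeatability for CT lung mass, and your oedema effect is some sixty times larger.

Identical numbers would have been surprising. Image noise, cardiac motion and small shifts in pulmonary blood volume all change between scans, and a few edge voxels falling in or out of the mask can readily account for 0.1 g.

For the analysis, I would do the following:

1. Use each pair's mean as that rabbit's single value, so that n remains the number of animals.
2. Report repeatability as the within-animal standard deviation. Square each pair's difference, add them up, divide by 16 for your eight pairs and take the square root. Dividing that by the mean mass gives a coefficient of variation for the methods section.
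3. Give the difference between groups with its 95% confidence interval, using Welch's t test, since the oedema group may be more variable.

There is no need to rescan or adjust the masks.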